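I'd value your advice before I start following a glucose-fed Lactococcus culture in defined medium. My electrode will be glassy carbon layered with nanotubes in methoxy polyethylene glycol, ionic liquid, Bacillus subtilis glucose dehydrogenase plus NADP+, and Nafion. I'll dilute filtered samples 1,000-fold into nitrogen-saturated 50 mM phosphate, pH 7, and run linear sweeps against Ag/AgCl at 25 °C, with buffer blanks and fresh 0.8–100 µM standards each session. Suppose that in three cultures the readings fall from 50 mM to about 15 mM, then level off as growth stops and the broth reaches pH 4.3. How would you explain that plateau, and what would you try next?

The samples differ from the standards in containing acid and spent medium, and buffer blanks cancel neither. Consuming 35 mM glucose yields up to about 70 mM lactic acid, but dilution reduces this to 70 µM against 50 mM phosphate. The assay pH will barely move, so acid cannot flatten the electrode response.

Oxidisable components such as cysteine, tyrosine or ascorbate could instead create a false floor. They would have to mimic 15 µM glucose after dilution, yet are likely to be present at a few micromolar or less, and Nafion hinders the anionic ones. A small offset is possible, but is unlikely to explain the plateau. The reading is also well inside the freshly calibrated range.

The likeliest explanation is that about 15 mM glucose really remains because acidification has halted the culture. Near pH 4.3, undissociated lactic acid enters the cells and undermines their pH control, stopping Lactococcus growth and sharply slowing glycolysis.

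The next step is to split a culture as it levels off, return half to pH 6.5–7 and leave half untouched. Renewed glucose consumption after neutralisation would support acid inhibition, and pH control or stronger buffering should then allow fuller fermentation. If growth does not resume, nutrient supplementation is the next test.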